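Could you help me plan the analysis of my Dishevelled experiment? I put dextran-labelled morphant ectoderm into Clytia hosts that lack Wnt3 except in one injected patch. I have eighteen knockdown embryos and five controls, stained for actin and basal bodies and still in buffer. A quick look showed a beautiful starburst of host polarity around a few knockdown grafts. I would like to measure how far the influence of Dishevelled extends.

First establish whether those starbursts have anything to do with Dishevelled. A graft that fails to integrate can act as an aboral pole, and host cells relay that orientation a long way.

Mount the embryos with spacers and collect actin stacks deep enough for side views. Have someone who has not seen the polarity flag grafts that bulge, form rosettes, or have smooth borders with elongated cells around them, using ungrafted epithelium as the baseline. Tally these by treatment and analyse them separately. Add controls, since five could miss an intermittent problem.

For flush, unflagged grafts, calculate atan2(Δy, Δx) from each apical centroid to its basal body, counting offsets under 1 µm as unpolarised. Summarise oral, lateral and aboral neighbours separately with circular means and spreads per embryo. Record distance to the Wnt3 patch, which can mask reversal nearby.

Core polarity knockdown appears to reverse aboral neighbours while sparing the other sides. Evidence for that pattern is limited, so confirm yours by injecting one blastomere at about the 16-cell stage before quoting a range.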